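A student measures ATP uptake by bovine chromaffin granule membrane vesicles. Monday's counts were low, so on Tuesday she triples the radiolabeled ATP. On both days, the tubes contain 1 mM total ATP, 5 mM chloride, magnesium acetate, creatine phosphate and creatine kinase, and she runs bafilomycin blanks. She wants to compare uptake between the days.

1. Most people would subtract blanks and divide by specific activity. When would that mislead?

It could mislead if total ATP changed, because the chloride optimum rises with ATP. Chloride would then need retuning, since an excess suppresses uptake even while most membrane potential remains.

2. Does the extra label create that problem?

It does not. Total ATP stayed at 1 mM, for which 5 mM chloride is suitable.

3. How should she proceed?

She should subtract each day's blank, divide by that day's specific activity, and compare uptake per milligram of protein per minute.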